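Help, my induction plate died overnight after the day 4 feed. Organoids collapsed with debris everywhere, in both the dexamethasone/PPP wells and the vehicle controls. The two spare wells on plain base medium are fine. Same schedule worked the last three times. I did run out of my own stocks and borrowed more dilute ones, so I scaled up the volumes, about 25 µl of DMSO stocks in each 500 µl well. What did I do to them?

Almost certainly it was the DMSO. Adding 25 µl to 500 µl gives about 5%, whereas you normally want 0.1% or so and no more than about 0.5%. That can kill organoids overnight, and it explains why the vehicle wells died too while those on plain medium survived.

I'd restart, because any survivors will be too stressed to give trustworthy differentiation data. If the material is irreplaceable, wash twice with warm medium, return it to expansion medium with 10 µM Y-27632, and look for regrowth over three to five days. Your two spare wells may be the quickest source for a new plate.

For the repeat, get fresh stocks at 1,000 times the final concentration or higher. At 1,000 times, each drug takes 0.5 µl per well, giving 0.2% DMSO for the pair. Make a master mix for the whole feed so the volumes are easy to pipette, and match total DMSO in the controls. Prediluting the borrowed stocks in medium won't help, since the same drug dose still brings the same amount of solvent. Recheck their labels and your calculation too, in case a unit mix-up inflated the volume.

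If you want confirmation, give spare organoids your usual vehicle medium with either the normal amount of DMSO or 5% overnight. Only if both die would I suspect another ingredient in that feed and remake the induction medium. Before restarting, set aside single-use aliquots for every feed so you can't run out halfway.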